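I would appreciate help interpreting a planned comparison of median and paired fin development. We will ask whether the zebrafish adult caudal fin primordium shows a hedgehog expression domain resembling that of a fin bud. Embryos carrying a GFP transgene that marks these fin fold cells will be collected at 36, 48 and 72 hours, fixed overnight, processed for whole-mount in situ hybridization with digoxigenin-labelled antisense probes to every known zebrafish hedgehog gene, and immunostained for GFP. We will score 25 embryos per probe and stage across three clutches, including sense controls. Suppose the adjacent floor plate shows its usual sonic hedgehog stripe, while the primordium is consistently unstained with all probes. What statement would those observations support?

If I picture myself as a primordium cell, I sit in a thin fin fold, developing normally until collection. Dechorionation and transfer take minutes, hardly enough to erase an established expression domain, and fixative reaches me quickly. The overnight wait therefore preserves what I was doing in life. Protease treatment and washes could tear me away, but GFP staining in an intact fold would show that I survived.

Could I be making too little hedgehog RNA to see? That is possible, and the strongly expressing floor plate does not establish the detection limit. However, the comparison is with a fin bud, whose shha domain is readily seen by this method, and I am at least as accessible to probe. My expression would have to be far weaker to disappear at all three stages, which would itself be a real difference. The pectoral buds in the same embryos provide a direct benchmark.

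I also wonder whether every probe could find its target in me. The floor plate validates only probes for genes expressed there, so the others need their own known positive tissues, particularly ihha and dhh. That qualifies those individual negatives without weakening the central shha comparison.

I would conclude that the GFP-marked caudal fin primordium has no detectable hedgehog expression at 36, 48 or 72 hours, and so lacks a fin-bud-like hedgehog domain at those stages. This leaves open trace expression, later expression as rays form, and a response to hedgehog protein from neighbouring tissues.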